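When does a blank result describe the preparation better than the specimen? Yeast biologists collect stress granules, clumps of protein and RNA, by breaking cells and spinning the contents. A protein visibly clustered after mild heat can miss the pellet while standard markers arrive, probably because its attachment fails during breakage.

Biochemists meet something similar on sizing columns. Two proteins held together by opposite charges can emerge separately, because salt weakens their attraction while the column dilutes them. In both cases, handling appears to erase a delicate association.

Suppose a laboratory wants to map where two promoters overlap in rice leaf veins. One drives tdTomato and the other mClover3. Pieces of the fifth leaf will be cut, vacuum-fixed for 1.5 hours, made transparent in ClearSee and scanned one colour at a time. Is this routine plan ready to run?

Here too, two components face one harsh treatment, and the hardier can conceal the other's loss. Clearing corresponds to breakage or the column, and tdTomato to the dependable granule marker. Cells expressing both reporters may look purely red, understating the overlap.

Analogy cannot tell you which reporter is vulnerable, but experience with rice can. The planned fixation preserves tdTomato and is too little for mClover3, perhaps because fixative penetrates poorly. Scrape the upper leaf surface two or three times, then fix for three hours in 4% formaldehyde, cycling the vacuum every 15 minutes. Both changes are needed. Substituting mNeonGreen won't help, since even overnight fixation preserves it inadequately.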